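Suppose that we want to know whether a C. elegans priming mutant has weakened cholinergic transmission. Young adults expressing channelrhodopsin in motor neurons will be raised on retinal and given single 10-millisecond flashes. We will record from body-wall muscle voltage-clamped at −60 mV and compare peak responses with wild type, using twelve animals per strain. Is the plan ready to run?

Judging a synapse by one strong stimulus and one peak invites caution, because a later stage that turns a small input into a full output can hide a large loss. That happens in pooled muscle calcium imaging. Priming mutants can reach normal peaks, probably because their muscle is more excitable, and it takes about two minutes of stimulation to score their earlier fatigue.

Such masking needs the muscle's own excitation to lie between the transmitter and the measurement. Voltage clamp removes that stage. With the membrane potential held fixed, the response is the current through transmitter-gated channels, and this is nearly absent in severe priming mutants even when their calcium peaks look normal.

The plan is ready. Deliver the single flashes, measure each peak current from its baseline, and compare the strains with each animal as one replicate.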